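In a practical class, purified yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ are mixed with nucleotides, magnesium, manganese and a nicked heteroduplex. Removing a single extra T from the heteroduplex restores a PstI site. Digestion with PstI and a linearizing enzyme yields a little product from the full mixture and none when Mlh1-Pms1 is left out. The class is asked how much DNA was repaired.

**Does the empty control lane show that all the product is repaired DNA?**

No. Even at an unrepaired site, PstI nicks the strand lacking the extra T. An Mlh1-Pms1 incision in the opposite strand, within roughly five nucleotides, usually lets the molecule separate into product-sized pieces. Leaving out Mlh1-Pms1 removes this false product along with real repair.

**Which additional tube is needed, and how is it used?**

Leave out the polymerase alone, so that Msh2-Msh6 and the rest of the incision machinery still work. Score each lane as 100 × fragments / (fragments + full-length linear DNA), subtract this tube from the full mixture, and show both scores. The difference approximates synthesis-dependent repair, and the correction matters most when product is scarce.

**Can a tube without Msh2-Msh6 be subtracted to isolate mispair-dependent repair?**

No. Msh2-Msh6 can restrain strand displacement by polymerase δ, which also restores the site, so its absence may exaggerate background. Substitute Msh2-Msh6(F337A), which retains that restraint but is defective in mispair binding. Mispair-dependent repair should vanish.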